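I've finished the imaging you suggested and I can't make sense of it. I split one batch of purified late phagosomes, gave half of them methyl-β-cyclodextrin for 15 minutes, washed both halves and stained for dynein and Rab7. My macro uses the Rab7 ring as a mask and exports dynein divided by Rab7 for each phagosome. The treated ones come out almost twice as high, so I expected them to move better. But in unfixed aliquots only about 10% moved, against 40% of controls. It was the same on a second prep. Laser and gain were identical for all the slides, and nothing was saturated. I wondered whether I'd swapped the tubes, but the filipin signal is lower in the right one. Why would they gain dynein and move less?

Most likely they lost Rab7 rather than gained dynein. Washed, purified phagosomes have essentially no source of new dynein, and halving Rab7 would double your ratio. Extracting cholesterol can strip Rab7 from late phagosomes while dynein stays bound, even though Rab7 recruited it. Your filipin result argues against swapped tubes.

Dynein may not be retained in every preparation, so check with the images you already have. Export background-subtracted dynein and Rab7 separately and compare them within each prep. Make the mask from brightfield, or use a fixed-width ring around the bead if these are bead phagosomes, because a dimmer Rab7 ring can shrink the mask to its brightest patches or drop phagosomes altogether.

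If Rab7 falls and dynein holds steady, the ratio is explained, and the motors are probably present but working poorly. Cholesterol helps cluster dynein on late phagosomes so that it pulls in teams, and dispersing those clusters could reduce movement. Trace dynein intensity around at least 20 rings per condition, blind. An unchanged mean with a lower standard deviation along each trace suggests a change from patchy to smooth. If both signals fall, with Rab7 falling further, motor loss may also contribute. If dynein itself is brighter, suspect better antibody access after extraction.

To confirm, blot equal numbers of phagosomes for dynein intermediate chain, Rab7 and LAMP1, alongside the supernatants from the treatment. Rab7 appearing in the treated supernatant without LAMP1 would show release, while both appearing would suggest membrane damage. Avoid flotillin as a loading control, since it can leave with the cholesterol and give the same false increase.

On the next prep, add a cholesterol-loaded cyclodextrin arm at the same concentration, and try restoring cholesterol to some depleted phagosomes. Recovery of movement would implicate cholesterol directly, although it may fail if essential proteins have washed away. Cyclodextrin alone can't separate dispersal from Rab7 loss, so for that, try dispersing the clusters with purified lipophosphoglycan and verify that cholesterol, Rab7 and dynein remain. If the membranes look damaged, try half and a quarter of your cyclodextrin dose. Score microtubule binding separately from movement, too. I would trust the drop from 40% to 10%, which has repeated and doesn't depend on the staining.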